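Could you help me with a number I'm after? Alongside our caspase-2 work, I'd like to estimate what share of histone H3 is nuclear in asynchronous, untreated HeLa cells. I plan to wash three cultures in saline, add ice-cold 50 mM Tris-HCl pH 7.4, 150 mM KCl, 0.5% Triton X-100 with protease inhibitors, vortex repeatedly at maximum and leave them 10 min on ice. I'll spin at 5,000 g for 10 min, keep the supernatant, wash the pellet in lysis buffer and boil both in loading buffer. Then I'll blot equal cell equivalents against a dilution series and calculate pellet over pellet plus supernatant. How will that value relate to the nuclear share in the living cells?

Your value should closely approximate the nuclear share, probably 95% or more, because nearly all H3 is in chromatin. It would mislead if vortexing released chromatin into the supernatant, or if unlysed cells carried much cytoplasmic H3 into the pellet. However, 150 mM KCl and Triton leave histones on DNA, and vortexing is very unlikely to shear much chromatin finely enough to escape your spin. Triton at 0.5% lyses HeLa efficiently, and there is little cytoplasmic H3 to carry over anyway. Leakage of soluble nuclear H3 and pelleting of mitotic chromosomes each shift the figure by roughly a few percent at most. The pellet fraction is therefore a good estimate.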